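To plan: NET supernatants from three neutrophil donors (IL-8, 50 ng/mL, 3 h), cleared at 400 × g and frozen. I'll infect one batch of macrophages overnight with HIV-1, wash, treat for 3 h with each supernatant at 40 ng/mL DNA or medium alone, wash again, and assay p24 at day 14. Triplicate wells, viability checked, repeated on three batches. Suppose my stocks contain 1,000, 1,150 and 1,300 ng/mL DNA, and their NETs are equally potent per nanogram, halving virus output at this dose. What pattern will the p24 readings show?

Matching on DNA means diluting your stocks 25-fold, about 29-fold and 32.5-fold, so they make up 4.0%, 3.5% and 3.1% of the treatment medium. Anything soluble comes along in those proportions, including the IL-8, which a 400 × g spin won't remove and your medium control lacks.

IL-8 can influence HIV replication in macrophages, so the amount is worth working out. If all the original 50 ng/mL survived, the cells would see about 2.0, 1.7 and 1.5 ng/mL. That is enough for some receptor signalling, but it lasts only three hours, comes after infection is established, and is then washed away. Cultured macrophages commonly secrete their own IL-8 at comparable or higher concentrations, and yours will sit in that for two weeks. To hide a halving, this brief addition would have to roughly double virus output over the culture, which is unlikely. The spread of about 0.5 ng/mL between stocks is even less likely to produce a donor ranking.

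The other consideration is that day 14 p24 reflects accumulated release and any further rounds of infection, so an early effect can grow or fade. That would matter if you were extrapolating from a brief reduction per cell. You have supposed that this dose halves the culture's output, though, and any such kinetics would apply equally to all three preparations.

You should see p24 at roughly 50% of the medium control for all three supernatants, with no consistent ordering by their original DNA concentration. Absolute p24 may differ considerably between macrophage batches, so express each treatment relative to its own batch's control. With viability preserved, expect the same pattern in each batch: one higher control and three similar treated values at about half its level.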